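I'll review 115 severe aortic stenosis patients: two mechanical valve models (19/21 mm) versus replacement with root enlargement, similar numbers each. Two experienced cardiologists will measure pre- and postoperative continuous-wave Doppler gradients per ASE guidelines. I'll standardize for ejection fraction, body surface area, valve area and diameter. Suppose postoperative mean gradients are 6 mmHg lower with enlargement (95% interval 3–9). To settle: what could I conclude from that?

Could reading variability produce 6 mmHg? I'd expect experienced readers tracing the same envelope to differ by roughly a few mmHg. With nearly 40 patients per group, random differences average down to well under 1 mmHg and are already reflected in the interval. Explaining the result would take a large, consistent reader bias aligned with the operation, which seems unlikely if both read across all groups.

I also have to consider what Doppler measures. In small bileaflet valves it can catch a fast central jet, and some pressure recovers downstream, especially in a narrow aorta. It therefore overstates the net pressure loss, to a degree that depends on valve design. That could trim the true advantage, particularly if the enlargement group received a different type of prosthesis. However, enlargement usually allows a larger orifice, and gradient falls with the square of area. A 20% larger area would take an illustrative 20 mmHg to about 14, so a real difference is the likelier explanation.

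The standardization needs to use preoperative valve area and annular diameter. Adjusting for the implanted valve's dimensions would remove part of the very benefit I'm estimating, whereas baseline adjustment helps address surgeons' selection of patients.

I could conclude that root enlargement was associated with postoperative mean Doppler gradients about 6 mmHg lower (95% interval 3–9) than with these small mechanical valves, consistent with better forward-flow hemodynamics. I'd show each valve model separately too. This review wouldn't establish an identical catheter difference, or better symptoms or survival.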